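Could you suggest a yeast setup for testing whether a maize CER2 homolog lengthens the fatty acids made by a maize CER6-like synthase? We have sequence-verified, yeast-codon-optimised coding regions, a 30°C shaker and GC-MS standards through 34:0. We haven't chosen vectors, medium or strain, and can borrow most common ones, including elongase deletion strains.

Most people would first worry about maize's GC-rich codons, but your optimised genes take care of that.

The choices you've left open sound like housekeeping, yet they fix the surroundings in which you will look for a maximum. An activity that stops short in one setting may go further in another, and nothing in the first result warns you of it.

For you, the setting is the expression regime and host. With the familiar GAL1 promoter and 48 hours in galactose, maize pairs give more of the existing products but end at the native 28:0, so you could wrongly decide that your protein only boosts yield. Haploids lacking ELO3 can also show no extension despite detectable expression, though it's unclear whether the deletion is to blame.

Maize pairs that seem merely to raise amounts under GAL1 make new 30:0 under the constitutive GPD regime, for reasons still unknown, so copy that regime whole. Put both genes behind GPD on high-copy plasmids in a wild-type diploid with its elongase intact. Grow for 72 hours at 30°C in selective glucose medium, including empty vector and each gene alone. Check that you can detect traces of 30:0, and count as extension only a longer product unique to the pair. Repeat in another diploid, and vary both regime and host before accepting any upper limit.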